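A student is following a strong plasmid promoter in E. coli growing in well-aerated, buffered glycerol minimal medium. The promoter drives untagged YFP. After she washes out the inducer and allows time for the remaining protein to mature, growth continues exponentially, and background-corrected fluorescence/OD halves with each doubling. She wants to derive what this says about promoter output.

Let biomass X grow at rate μ and produce fluorescence F at net rate pX. For c = F/X, differentiation gives dc/dt = p − μc. Thus p = c(μ + s), where s is the slope of ln(c) against time.

With strongly expressed EcFbFP or PpFbFP in this medium, degradation and possibly flavin shortage could depress p despite constant transcription. Her reporter is YFP, which is stable, needs no flavin and has oxygen available, so the ordinary interpretation applies.

Halving every doubling gives s = −μ, hence p = 0. Expression has essentially stopped, and growth is diluting the existing protein.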